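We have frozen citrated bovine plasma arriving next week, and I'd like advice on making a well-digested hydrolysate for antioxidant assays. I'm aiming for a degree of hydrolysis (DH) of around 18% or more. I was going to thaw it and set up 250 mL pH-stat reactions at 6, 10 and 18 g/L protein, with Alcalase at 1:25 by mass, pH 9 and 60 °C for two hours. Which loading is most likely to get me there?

None of them is likely to with plasma straight from the bottle. You would lose about a third of the achievable DH at the dilute end, and approaching half at the concentrated end. Your 6 and 10 g/L results would look alike, wrongly suggesting that the enzyme had reached its limit. Dialysed plasma gets to almost 20% at all three loadings.

After thawing, transfer the plasma to 14 kDa cellulose bags and dialyse against distilled water. Carry on with water changes until the conductivity meter reads below 1 µS/cm. Stay with the bags, as nobody has shown that fast desalting gives the same benefit.

Then run a new protein assay and disregard the supplier's figure. Measure out 1.5, 2.5 and 4.5 g of protein, make each up to 250 mL, and adjust the pH and temperature. Start the digests with 60, 100 and 180 mg of enzyme respectively.

With DH evened out, choose by the product you need. Use dialysed plasma at 6 g/L for a higher share of small peptides, or at 18 g/L for more material per run.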